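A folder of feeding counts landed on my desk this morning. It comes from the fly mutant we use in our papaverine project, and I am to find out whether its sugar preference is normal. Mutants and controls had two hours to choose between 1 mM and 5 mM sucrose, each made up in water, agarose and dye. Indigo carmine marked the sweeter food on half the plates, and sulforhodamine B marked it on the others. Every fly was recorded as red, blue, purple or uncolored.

The project name makes me pause, because papaverine in food can make indigo carmine harder to see as time passes. If these flies had been offered it, I would trust only the plates where it was red. But these foods contain just sugar, water, agarose and dye. There was no papaverine to hide the blue, so I will analyze both halves of the swap normally.

First I will divide colored flies by total flies on each plate, report that fraction and keep plates at or above 50%. Next I will convert the colors to foods and calculate (5 mM only − 1 mM only)/all colored flies, including purple flies in the denominator. Positive values will mean a preference for the sweeter food.

For each genotype, I will average within each dye arrangement and then give the two arrangements equal weight, which cancels a taste for either dye. Finally, I will compare mutants with controls, treating plates as the replicates. Dropping one arrangement would only cost me data and that protection.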